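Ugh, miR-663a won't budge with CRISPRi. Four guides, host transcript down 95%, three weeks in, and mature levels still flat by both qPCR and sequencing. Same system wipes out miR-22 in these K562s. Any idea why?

My best bet is that most of your signal doesn't come from the locus you've silenced. miR-663a is a doubtful microRNA: it is extremely GC-rich and matches the 5' external transcribed spacer of ribosomal DNA, whose hundreds of copies are mostly missing from hg38. Fragments of abundant pre-rRNA could register in both qPCR and sequencing while ignoring your guides. The repeats are transcribed, but whether they supply the mature RNA is unsettled, so test it in your cells.

The quickest check uses the reads you already have. Realign the raw reads to the full 45S precursor and T2T-CHM13, keeping multimappers and turning off rRNA filters, and see whether any belong uniquely to MIR663A. A real microRNA should give a sharp 5' end, a length near 22 nucleotides and a plausible passenger strand. Ragged ends, assorted lengths and equally good rDNA matches point to fragments.

If the reads look properly processed, the next candidates are a related copy elsewhere, including in rDNA, or a separate promoter that bypasses your guides. The alignment should reveal other copies. For the promoter, run qPCR immediately beside the hairpin on DNase-treated RNA, with locus-specific primers and a no-RT control. If that transcript persists, use K562 CAGE data to reposition the guides. Slow turnover won't explain three weeks in dividing cells.

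At the bench, I'd do an AGO immunoprecipitation in the parental cells, with miR-22 as the positive control and IgG as background. Look at public DROSHA or DICER knockout data too. Poor AGO enrichment and indifference to both enzymes would persuade me to stop treating it as a microRNA. If it passes those tests, deleting the hairpin with unique flanking guides and comparing mature levels with parental cells would show how much that locus supplies, though genotyping this repetitive region takes care.

Hold off on more CRISPRi guides until you've seen the alignments, and don't attribute any phenotype in these cells to miR-663a loss.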